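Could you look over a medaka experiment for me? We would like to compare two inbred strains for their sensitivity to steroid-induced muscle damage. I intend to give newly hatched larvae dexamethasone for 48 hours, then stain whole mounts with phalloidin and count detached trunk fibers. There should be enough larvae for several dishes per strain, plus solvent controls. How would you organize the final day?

Muscle can be running an atrophy program while its fibers still look intact in phalloidin. That happens in zebrafish larvae after two days of dexamethasone, so direct fixation may leave nothing to count. In those fish, a last hour at 39 °C reveals mild detachment in wild types and more in sirt1 mutants. Transfer to medaka isn't established, so start with a pilot.

Divide each strain between drug and solvent, then divide again between heat and normal rearing temperature. Avoid warming before dosing. Use the zebrafish hour at 39 °C as a provisional setting, checking tolerance in a few solvent controls first and shortening it if their fibers are damaged. Keep the larvae awake, and see that both strains swim similarly.

Fix promptly and count, blind, the fibers pulled back from somite boundaries. If none detach, check fbxo32 and trim63 induction in unheated siblings.

If unheated counts already distinguish your strains, use those. If treated fibers look intact, run the heated comparison with its controls and report susceptibility under heat challenge.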